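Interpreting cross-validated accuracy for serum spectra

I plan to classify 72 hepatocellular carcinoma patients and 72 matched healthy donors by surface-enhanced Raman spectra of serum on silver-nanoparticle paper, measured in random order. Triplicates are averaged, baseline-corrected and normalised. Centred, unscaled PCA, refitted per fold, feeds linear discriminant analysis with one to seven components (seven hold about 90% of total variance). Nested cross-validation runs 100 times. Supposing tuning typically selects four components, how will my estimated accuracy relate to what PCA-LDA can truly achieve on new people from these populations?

Let's start with what the outer loop measures. Each held-out person is classified by a model whose PCA, component count and discriminant were all chosen without them. Provided baseline correction and normalisation are done spectrum by spectrum, we have an honest test of the whole procedure.

We might worry that the cap holds that procedure back. PCA ranks directions by variance, so a useful disease signal could lie in the 10% we discard. If accuracy were still climbing at the limit, though, we would expect tuning to pile up at six or seven components. It typically picks four, so components five to seven add little. For the cap to matter, a later, weak component would have to carry substantial new separation after that plateau, and be estimated reliably from this many people. That is possible, but nothing here suggests it.

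Next we ask how the tested models differ from the one we would finally use. They train on only part of the 144 people, which makes the estimate slightly pessimistic. With only about four dimensions to fit, LDA should already be fairly stable, so the loss is roughly a percentage point or two.

Finally, do errors unrelated to disease cancel between the groups? Random measurement order turns substrate variation and instrument drift into noise. It would not cancel a difference in blood collection or storage, which would appear in training and test folds alike. We have no indication of such a difference, and it would hurt prediction only if it changed for the new samples.

So we should expect the estimate to be close to what PCA-LDA achieves on new people drawn and measured the same way, perhaps slightly low, with no meaningful penalty from the cap. Sampling uncertainty will be larger than that bias, roughly seven points either way at 95% confidence if accuracy is near 80%. The 100 repeats smooth out the luck of the splits, but not the luck of whom we recruited.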